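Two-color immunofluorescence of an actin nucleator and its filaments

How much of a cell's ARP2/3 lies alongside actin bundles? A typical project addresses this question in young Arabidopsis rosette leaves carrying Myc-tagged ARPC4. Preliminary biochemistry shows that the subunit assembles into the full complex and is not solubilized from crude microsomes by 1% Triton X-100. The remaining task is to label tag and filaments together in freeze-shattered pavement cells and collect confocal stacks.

A complex that stays insoluble in a homogenate may still be extracted from tissue fixed with aldehydes. ARP2/3 behaves this way, presumably because aldehydes tether it too slowly or incompletely. Routine preparations may therefore show handsome filaments with almost no tag. The decisive measure is exposure to the amine-to-thiol crosslinker MBS both ahead of and throughout fixation. Low Triton concentrations are then usable. Choosing a gentler detergent, such as saponin, is an unverified alternative.

The base solution contains 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. MBS is added from a dry DMSO stock immediately before use, and must not meet Tris, glycine or thiols, which use it up.

Leaf pieces first spend 20 minutes at room temperature in base solution with 400 µM MBS and no aldehyde. They then spend an hour in base solution containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. After two 10-minute rinses in base solution, they are blotted, frozen between slides in liquid nitrogen, and fractured between cold blocks.

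The fragments are rocked for an hour in PBS with 0.1% Triton and given two five-minute rinses in PBS with 0.05% Triton and 50 mM glycine. Anti-Myc and anti-actin are applied in this last buffer overnight at 4°C, followed by washes and fluorescent secondary antibodies.

Only actin-positive cells should be scored, since unbroken cells exclude antibody. If those cells lack Myc signal, reconsider the crosslinking. The benefit of MBS has not been quantified and rests on one laboratory's experience, so verify it against MBS-free and untagged preparations under fixed acquisition settings.

Successful staining is grainy, with nuclear signal and puncta several times brighter than their surroundings. Contact with a bundle establishes proximity but does not demonstrate nucleation. Young trichomes stain unreliably, and any comparison of genotypes requires equally well preserved actin.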